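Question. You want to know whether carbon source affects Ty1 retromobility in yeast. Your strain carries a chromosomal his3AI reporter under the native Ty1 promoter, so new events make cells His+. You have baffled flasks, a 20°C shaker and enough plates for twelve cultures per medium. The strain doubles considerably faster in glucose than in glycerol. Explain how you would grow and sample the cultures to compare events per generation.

Model answer. The events are counted through their descendants, and the two populations multiply at different speeds. If a change handicaps its bearers, growth enriches whichever cells lack or escape the handicap, so the final population misrepresents what first arose. Something similar may happen in Candida, where every recovered clone of a gene deletion can have lost one parent's variants along much of a chromosome, possibly because only such cells survive.

Here the bearers are His+ cells, whose share falls during regrowth, probably because Ty1 activity reduces fitness. On a shared harvest day, the glucose cultures would have doubled more and might be in early stationary phase, where apparent rates can be about sixfold lower. Glycerol could then falsely appear stimulatory. Saturating both need not cancel the bias.

I would therefore match doublings and harvest in mid-exponential phase. Pilot curves would identify a density that is exponential in both media, such as 10⁷ cells/mL. From 30°C starters, I would inoculate at 5,000 cells/mL and give each culture about eleven doublings at 20°C, however long that took. I would plate without outgrowth on histidine-free and rich media, and report apparent rates with phase and doublings.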